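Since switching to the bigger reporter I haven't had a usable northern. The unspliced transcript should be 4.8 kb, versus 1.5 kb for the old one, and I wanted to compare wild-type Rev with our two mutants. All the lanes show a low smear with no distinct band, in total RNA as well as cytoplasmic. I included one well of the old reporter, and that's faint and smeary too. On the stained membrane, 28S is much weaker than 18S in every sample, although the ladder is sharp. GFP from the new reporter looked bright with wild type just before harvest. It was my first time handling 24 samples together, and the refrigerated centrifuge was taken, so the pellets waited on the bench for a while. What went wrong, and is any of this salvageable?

Your RNA degraded, most likely while the pellets sat warm. Weak 28S and a smeared old reporter show that transcript size isn't the cause, the sharp ladder largely clears the gel and transfer, and bright GFP says the new reporter is expressed.

These samples won't give a usable northern. Random-primed RT-qPCR with amplicons of about 100 bases, DNase treatment and no-RT controls could give a provisional comparison, but I would repeat the transfection:

- Harvest six to eight samples at a time on ice, with wild type and both mutants in each batch.
- For total RNA, add TRIzol directly to the drained wells. The lysates keep at −80 °C.
- For cytoplasmic RNA, lyse for about five minutes in cold buffer with RNase inhibitor, spin out the nuclei and immediately mix the supernatant with three volumes of TRIzol LS. If the cold centrifuge is taken, a brief room-temperature spin is better than waiting.
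- Check about 1 µg on a gel before blotting, looking for 28S roughly twice as bright as 18S.

Try two spare wells first. If those degrade despite quick handling, replace the buffers and resuspension water. On the repeat, your 4.8 kb transcript will run close to 28S, so include an untransfected lane to reveal cross-hybridization, and use poly(A) selection if rRNA distorts the band.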